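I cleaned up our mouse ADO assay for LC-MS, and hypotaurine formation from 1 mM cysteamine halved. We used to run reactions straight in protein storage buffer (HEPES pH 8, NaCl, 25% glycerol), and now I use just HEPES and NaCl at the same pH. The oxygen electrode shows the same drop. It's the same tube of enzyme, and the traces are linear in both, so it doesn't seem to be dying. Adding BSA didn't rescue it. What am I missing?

The likeliest answer is the glycerol itself. It activates mouse ADO, apparently by helping cysteamine bind the ferrous iron productively, through both its thiolate and amine. At 1 mM you are well below KM, so the rate follows kcat/KM, and removing 25% glycerol is enough to halve it. Linear traces argue against inactivation, and agreement between the two methods makes a detection artifact unlikely. Leave out the BSA, and don't substitute sucrose or PEG-200, since all three can inhibit ADO.

The quickest test is to make up your new buffer with 0, 10 and 25% glycerol and run all three on the electrode beside the original storage buffer. Expect little change at 10% and the old rate at 25%. Use one cysteamine stock, include enzyme-free blanks, and allow for glycerol lowering oxygen solubility when you calibrate.

- If glycerol restores the rate, you have your answer. Should you need kinetic constants, run substrate curves from about 0.5 to 30 mM with and without it. Expect the gap to persist at high substrate, because 25% glycerol mainly raises kcat.
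- If only the old buffer works, check the pH of both complete reactions at assay temperature, then compare their salt concentrations. Cysteamine's thiol pKa is near 8, so a small pH mismatch can matter.
- If those match, consider trace metals. The old buffer may supply a little iron, or the new one may carry an inhibitor such as zinc. Remake it from clean stocks, and try preincubating the enzyme with one or two equivalents of fresh Fe(II), with a matching blank.

For LC-MS, I'd stay without glycerol and double the enzyme or incubation time, keeping conversion below about 10 to 15%. A lower, linear rate is perfectly usable, provided you rerun your reference conditions and don't pool the results with the old data. If you need the original conditions, react in 25% glycerol, dilute well after quenching, and use matrix-matched hypotaurine standards, since glycerol alters ionization. Check where hypotaurine elutes before diverting the solvent front to waste, because it is barely retained on C18.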